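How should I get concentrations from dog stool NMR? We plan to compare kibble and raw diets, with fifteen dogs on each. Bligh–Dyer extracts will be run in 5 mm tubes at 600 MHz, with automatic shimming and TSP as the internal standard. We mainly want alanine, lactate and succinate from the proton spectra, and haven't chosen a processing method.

Best answer: Consider what else in such a messy sample responds where your targets do. Overlapping signal gets attributed to the target, however convincing the result looks. In plant microscopy, chloroplasts can produce a tidy green outline unaided, and it is easily mistaken for a fluorescently tagged envelope protein.

For you, the native glow would be signal from extract residue beneath the peaks. It would raise your estimates, perhaps more on one diet, creating a false difference.

Bligh–Dyer fecal extracts can retain a broad, variable hump at 1–5 ppm that inflates integrals although TSP and metabolite lines stay narrow. The evidence is limited and isn't from dogs, so check yours. Run a few aliquots per diet with and without 3 kDa ultrafiltration, rinsing the filters ten times first, and overlay them at equal scale. If filtering lowers the baselines, either filter everything or use local-minimum subtraction before integrating. Start with a 175 Hz search width, tune it to your filtered spectra, and keep one width for all dogs.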